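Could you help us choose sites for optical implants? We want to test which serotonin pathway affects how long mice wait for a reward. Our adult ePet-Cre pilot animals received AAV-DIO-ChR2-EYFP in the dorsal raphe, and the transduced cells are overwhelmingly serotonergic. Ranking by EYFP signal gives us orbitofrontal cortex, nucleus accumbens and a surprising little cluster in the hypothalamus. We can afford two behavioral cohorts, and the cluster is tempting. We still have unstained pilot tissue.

Establish that the EYFP axons at each site are serotonergic before committing either cohort. DIO vectors can express in some Cre-negative neurons, which a good cell body count does not exclude. If their axons gather beneath your implant, you could credit serotonin neurons with another pathway's behavioral effect.

1. Label pilot sections from all three sites with anti-GFP, which recognizes EYFP, plus antibodies to serotonin and its transporter, SERT.
2. Acquire confocal stacks at 63×/1.4 and one Airy unit. Call a fiber confirmed when either marker stays with it from plane to plane.
3. Work out the confirmed share of EYFP axon length for every site and mouse. Leave the rest unassigned, because weak staining can hide true serotonin fibers.
4. Redo your ranking with confirmed axons, and implant only in verified fields.
5. Examine those sites in Cre-negative mice given the same virus, since leak from DIO vectors is not well quantified.

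Give the hypothalamic cluster particular attention. It may be real, but small, unexpected projections are probably the most vulnerable to a few stray neurons.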